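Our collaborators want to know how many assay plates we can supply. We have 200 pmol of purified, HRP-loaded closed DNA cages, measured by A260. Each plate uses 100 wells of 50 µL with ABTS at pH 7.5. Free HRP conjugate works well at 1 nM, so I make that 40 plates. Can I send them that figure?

Run a pilot first, because 40 assumes each cage equals one free enzyme. Well-loaded cages can approach ten times free turnover under your conditions, yet open tubes at pH 5 can give a fifth of the activity or less with other substrates. Experience is mixed, so assume neither.

Compare 0.1–40 nM cages with 1 nM conjugate in your collaborators' assay mixture, checking carryover with identically processed cages lacking capture strands. Calculate r as the cages' blank-corrected initial slope per nM over the conjugate's. Promise 40 × r plates, less pilot material and repeats.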